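Anything added to a living system acts partly just by being there. A control that leaves it out entirely assigns those effects to its special feature.

An RNA hairpin expressed in fly neurons is designed to silence one gene. Yet hairpins with no target can also switch on the energy sensor AMPK, possibly by engaging the silencing apparatus, so the gene gets undeserved credit.

Likewise, tiny lipid-protein disks that ferry a growth signal to mouse blood stem cells can expand the culture with nothing aboard. The reason is unknown, but against buffer alone, the signal appears responsible for everything.

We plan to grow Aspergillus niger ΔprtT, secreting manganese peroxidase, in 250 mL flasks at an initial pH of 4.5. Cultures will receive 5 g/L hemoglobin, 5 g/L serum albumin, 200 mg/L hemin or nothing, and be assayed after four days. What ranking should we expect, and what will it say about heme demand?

One treatment bundles a cofactor with abundant other material, so its effect may overstate the cofactor's importance.

- Heme matches the target sequence or cargo.
- Globin matches the hairpin or disk.
- Albumin should match the inactive version, but happens to imitate the protein effect poorly.

Hemoglobin may well lead by far, with albumin modestly ahead of plain medium and hemin no better than it. That would suggest, perhaps falsely, that the fungus needs protein-bound heme.

Heme-free soy protein or skim milk can equal hemoglobin here, despite the prtT deletion. This isn't consistent across laboratories, so verify it. Add 5 g/L soy and 7.5 g/L milk from autoclaved stocks, match hemoglobin's protein dose to each, and prepare hemin fresh. If either reaches hemoglobin's titre, added heme is unnecessary.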